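Hydrochloric acid in methanol is meant to take a protecting group off a phenol. I've been reading that on a very electron-rich ring it can also remove bromine or substitute chlorine, probably because acid reverses the bromination. Proton NMR can miss the chlorinated impurity. My general note is that a reagent may attack a second site, and the routine check may be blind to the result.

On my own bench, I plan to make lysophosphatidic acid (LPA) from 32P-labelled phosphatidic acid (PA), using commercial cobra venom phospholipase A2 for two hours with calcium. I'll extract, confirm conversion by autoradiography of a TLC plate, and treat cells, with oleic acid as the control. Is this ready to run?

My enzyme corresponds to the acid, the phosphate to the bromine, and the film to the NMR. Any lipid that lost its phosphate would vanish from view, and I'd credit its effects to LPA.

Commercial bee venom enzyme can turn some LPA into monoglyceride, probably through a phosphatase contaminant, so a lone radioactive spot guarantees neither yield nor composition. For cobra enzyme that's only a suspicion, but I need a pilot first.

I'll measure released radioactive phosphate chromatographically against a no-enzyme tube, and stain a neutral-lipid plate with primuline, including a monoolein standard. If monoglyceride appears, I'll shorten the digest, purify the LPA by TLC and dose by phosphate assay.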